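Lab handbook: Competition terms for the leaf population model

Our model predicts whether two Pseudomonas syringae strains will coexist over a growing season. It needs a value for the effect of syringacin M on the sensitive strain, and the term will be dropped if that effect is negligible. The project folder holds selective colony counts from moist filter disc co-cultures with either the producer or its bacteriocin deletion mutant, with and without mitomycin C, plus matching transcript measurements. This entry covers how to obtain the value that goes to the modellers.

Do not fit or drop the term using those counts alone. Mitomycin C raises transcription, but the protein probably stays inside the producers, so moist cultures can suggest that it does nothing. Collect counts from mixtures that have grown, dried and regrown.

1. Wash overnight cultures and adjust to OD600 0.01. Combine the sensitive strain 1:1 with the producer and, separately, with the mutant, which accounts for ordinary competition.
2. Spot 5 µL on 6 mm filter discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Calcium enhances activity.
3. Grow for 16 hours at 28°C to establish both populations together.
4. Dry the discs for 4 hours at room temperature in an empty, open dish, sealed inside a container holding saturated MgCl₂ (about 33% relative humidity). This is the decisive step, because it frees the protein, probably from dying cells. Leave some discs of each mixture undried.
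5. Move the discs to fresh calcium overlay plates without rinsing, which could remove the freed protein. Incubate at 28°C until 48 hours after spotting, since suppression emerges with regrowth.
6. Count both strains selectively, including spare discs harvested immediately before and after drying. Producers should fall roughly 100-fold and recover as well as the mutant. Adjust drying time if losses are very different.
7. Calculate log10(sensitive CFU with mutant / sensitive CFU with producer) within each treatment. Comparing dried with undried discs alone would confuse desiccation deaths with bacteriocin killing.
8. If dried discs show no suppression, immunoblot cell-free washes of dried and undried discs for tagged bacteriocin. Transcripts cannot demonstrate release.

Give the modellers both values, expecting about zero for constant moisture and a positive value after a drying cycle. Support is limited to one strain pair on discs and in detached lesions, so label seasonal predictions as extrapolations.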